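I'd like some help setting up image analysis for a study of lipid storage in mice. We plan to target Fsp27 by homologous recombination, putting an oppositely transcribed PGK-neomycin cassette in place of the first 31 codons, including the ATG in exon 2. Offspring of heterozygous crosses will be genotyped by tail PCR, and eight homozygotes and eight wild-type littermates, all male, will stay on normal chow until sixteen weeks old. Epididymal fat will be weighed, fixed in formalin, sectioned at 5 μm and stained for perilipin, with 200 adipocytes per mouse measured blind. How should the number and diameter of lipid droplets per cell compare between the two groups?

The homozygotes should have many more lipid droplets per adipocyte, each much smaller. Wild-type cells will nearly all show one dominant droplet, roughly 40–80 μm across. Knockout cells should be multilocular, with several to dozens of profiles per section, mostly from a few micrometres to roughly 20 μm across. Expect smaller cells and lighter epididymal pads too.

Fsp27, also called CIDEC, concentrates where droplets touch and allows lipid to pass from the smaller into the larger. This builds the single droplet of a white adipocyte. Removing the start codon and inserting the cassette should abolish functional protein, leaving the droplets separate. Their greater surface area relative to volume also favours lipolysis, reducing fat storage. This does not require a high-fat diet and should be obvious by sixteen weeks.

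A 5 μm section samples only part of each cell, so it misses droplets and cuts many away from their equators. That understates counts and diameters, but it cannot plausibly hide the difference between one huge droplet and many small ones. Simply report droplet profiles per cell section and apparent diameter.

For the analysis, segment droplets as empty spaces bounded by perilipin, which will still coat them in the knockout. Perilipin does not mark the cell boundary, so use a counterstain such as wheat germ agglutinin to assign droplets to cells. Sample fields systematically, exclude cells cut by the image edge, and apply the same minimum droplet size to both groups. Calculate equivalent diameter from each droplet's area, and check the segmentation against a few hand-traced fields.

Summarise the 200 cells from each mouse as median droplet count, median diameter and percentage of multilocular cells, then compare genotypes using the eight mice per group as your replicates.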